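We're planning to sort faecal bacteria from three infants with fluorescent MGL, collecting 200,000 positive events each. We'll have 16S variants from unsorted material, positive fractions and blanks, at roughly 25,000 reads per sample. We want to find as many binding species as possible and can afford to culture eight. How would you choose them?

Watch what a candidate must show merely to be considered. When eligibility rests on something that only typical positives have, the others vanish untested. Screening engineered cells for extra CRY1 repressor does this: working clones can have less total protein, possibly because of feedback.

Your equivalent would be requiring reads in the unsorted material. Rare cells and intact contaminants can bind MGL and become detectable only after sorting, so that requirement can shrink your haul.

Split your eight places between well-measured, highly enriched taxa and variants undetected in the input but present in all three positive fractions. Keep the latter out of enrichment calculations, and move them down if blanks contain similar levels. Don't drop a corynebacterium because it might have come from skin, as that can't tell you whether it binds. Stain pure cultures, and accept binding that both 100 mM GalNAc and 10 mM EGTA inhibit.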